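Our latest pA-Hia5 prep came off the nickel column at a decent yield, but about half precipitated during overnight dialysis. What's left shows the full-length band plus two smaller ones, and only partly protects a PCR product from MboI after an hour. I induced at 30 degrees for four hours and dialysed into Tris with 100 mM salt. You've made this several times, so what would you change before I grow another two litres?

I'd change both the induction and the dialysis buffer. Low salt probably caused the precipitation, with misfolding at 30 degrees contributing. The smaller bands are probably cleavage products or truncations.

1. Induce at an OD600 of about 0.6 with 0.2 to 0.5 mM IPTG, then grow overnight at 18 degrees.
2. Lyse cold with protease inhibitors in 50 mM HEPES pH 7.5, 300 mM NaCl and 10% glycerol. Wash the column with 20 to 30 mM imidazole, including one 1 M salt wash to remove DNA.
3. Replace dialysis with a desalting column, keeping the salt and glycerol and adding 1 mM DTT. Stay around 1 to 2 mg/mL, spin, and snap freeze single-use aliquots.
4. If the smaller bands persist, add size exclusion, since free protein A competes for antibody and free Hia5 adds background.

Before growing anything, retest the current prep, because old SAM also gives partial protection. Run an enzyme dilution series with fresh 800 µM SAM for an hour at 37 degrees, alongside a no-enzyme control and a good batch if available. Clean up the DNA and digest separately with MboI and DpnI. Full MboI protection with DpnI cutting means the enzyme is active.

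Then compare 50 mL cultures at both temperatures. Smaller bands in freshly boiled cells point to expression, whereas bands appearing later point to handling.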